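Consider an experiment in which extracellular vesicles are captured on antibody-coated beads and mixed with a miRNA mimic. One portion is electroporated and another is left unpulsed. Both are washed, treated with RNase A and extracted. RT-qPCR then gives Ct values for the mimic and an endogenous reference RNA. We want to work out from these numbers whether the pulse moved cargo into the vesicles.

Starting quantity is proportional to E^(−Ct), where E is the amplification factor per cycle. Defining ΔCt as unpulsed minus pulsed gives:

Enrichment = E_cargo^ΔCt_cargo / E_reference^ΔCt_reference.

Now ask what each extract contains. Mimic adsorbs to beads, and some survives washing and RNase A, contributing background B to both portions. Pulsing adds loaded cargo L, so:

Enrichment ≈ (L + B)/B = 1 + L/B.

When B greatly exceeds L, enrichment approaches one despite real loading. Harsher cleanup barely helps, so B must be prevented from forming.

Suspend the washed vesicle-bearing beads in half the final volume of electroporation buffer. Incubate with 25 µg/mL poly(A) carrier RNA for 5 minutes at room temperature, and only then add the remaining buffer and mimic. Block both portions identically, keeping the usual cleanup.

Next, increase L. Compare 0, 1 and 3 kV/cm, since 3 can load more than the customary 1.

These values rest on one experimental system, so check both predictions: blocking should lower the unpulsed signal, and enrichment should climb with field. Pulse-induced aggregates can imitate L, so confirm that detergent plus nuclease destroys the gain.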